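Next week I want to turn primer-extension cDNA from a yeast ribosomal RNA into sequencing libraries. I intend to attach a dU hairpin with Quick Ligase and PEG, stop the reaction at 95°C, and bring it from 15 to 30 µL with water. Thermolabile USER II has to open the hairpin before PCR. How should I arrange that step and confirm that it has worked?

I can't rely on free adapter, which cuts almost completely in fresh buffer. In my heated, diluted mixture, only about a tenth of ligated product is likely to open, for reasons unknown. I'll ligate a defined oligo the same way and measure loss of its ligated band against matched no-enzyme lanes on a denaturing gel. Unless direct addition works there, I'll column-purify, then digest in 1× CutSmart for 15 minutes at 37°C. Together those steps give about 85% cleavage, and I'll budget 10% column loss for picomoles of roughly 100-nt product.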